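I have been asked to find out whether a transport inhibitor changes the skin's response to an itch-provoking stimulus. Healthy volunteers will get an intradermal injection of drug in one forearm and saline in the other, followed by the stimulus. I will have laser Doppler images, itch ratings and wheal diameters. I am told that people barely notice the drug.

These images arise from light scattered by moving blood cells, so they register dilation whatever its cause. Nociceptors firing too weakly to be felt could contribute, as could drug or vehicle acting on vessels. I therefore cannot treat a site without itch or wheal as undisturbed. I should expect around 3 cm² of flare from 100 µl of saline, and about twice that if it contains 1 mg furosemide. Reports are inconsistent and my inhibitor may differ, so I need my own measurement.

My first session will omit the stimulus. I will pair drug with equal-volume saline, ideally at two doses, and scan 25 cm² beforehand and every minute for ten minutes. Flare will be the contiguous area around the injection exceeding that site's baseline mean plus two standard deviations.

Then I will run both injections with and without the stimulus, and subtract the unstimulated drug–saline difference from the stimulated one. If those differences are similar, I have no evidence of sensitisation. Even a remainder needs caution, since overlapping areas may not simply sum.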